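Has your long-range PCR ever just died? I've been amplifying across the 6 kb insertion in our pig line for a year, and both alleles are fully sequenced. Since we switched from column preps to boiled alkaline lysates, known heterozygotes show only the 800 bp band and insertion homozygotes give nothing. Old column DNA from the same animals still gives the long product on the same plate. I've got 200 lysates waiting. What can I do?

Your lysates are almost certainly responsible. Boiling in alkali fragments and denatures DNA, and carries over inhibitors, so long products fail first.

For these 200, switch to a three-primer assay. Keep your flanking pair and add a primer inside the insertion, facing outward, to give a 300 to 500 bp junction product. Wild types will show 800 bp, insertion homozygotes the junction band, and heterozygotes both. Use 1 µl of neutralised lysate per 25 µl and a one-minute extension, validating on lysates of all three genotypes. If the products compete, run separate reactions.

Should you need the full product, spike lysate into column DNA. Failure indicates inhibition, so try a tenfold dilution. Success points to damaged template, so column-extract fresh tissue.

Retest any animals already called wild type from lysates.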